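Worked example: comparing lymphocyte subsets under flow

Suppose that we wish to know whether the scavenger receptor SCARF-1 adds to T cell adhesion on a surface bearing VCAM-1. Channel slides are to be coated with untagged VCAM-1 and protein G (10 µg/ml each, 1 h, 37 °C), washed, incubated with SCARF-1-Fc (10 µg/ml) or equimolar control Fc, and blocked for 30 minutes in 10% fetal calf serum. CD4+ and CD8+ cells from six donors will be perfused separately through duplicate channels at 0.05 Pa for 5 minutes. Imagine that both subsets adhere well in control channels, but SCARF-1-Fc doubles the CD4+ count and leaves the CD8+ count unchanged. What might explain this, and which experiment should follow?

Protein G could take up surface space or alter VCAM-1 presentation, but both arms receive the same coating before any Fc protein is added. Good adhesion of both subsets in the controls also shows that enough functional VCAM-1 remains. It might shift the baseline, but it is very unlikely to produce a SCARF-1-dependent doubling in one subset.

A ceiling could hide a CD8+ response, although only if nearly all cells reaching the surface already arrest. Good adhesion alone doesn't imply that, and a lower VCAM-1 density would reveal it.

The likeliest explanation is that CD4+ cells, or a subpopulation of them, carry more of a SCARF-1 counter-receptor, which adds attachment or strengthens α4β1-mediated arrest on VCAM-1. I would next repeat the assay with SCARF-1 blocked, against a matched control reagent, saturating spare protein G with control Fc first so that captured antibody doesn't change the surface. The CD4+ count should return to baseline while the CD8+ count stays put. Include SCARF-1-Fc without VCAM-1, and a VCAM-1 titration, to distinguish independent capture from cooperation. If the effect blocks specifically, test SCARF-1 knockdown in endothelial monolayers under flow.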